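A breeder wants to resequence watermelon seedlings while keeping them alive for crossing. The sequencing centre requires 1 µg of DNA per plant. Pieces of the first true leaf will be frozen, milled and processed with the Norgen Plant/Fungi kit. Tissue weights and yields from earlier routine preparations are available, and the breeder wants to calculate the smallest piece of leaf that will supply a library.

The telling detail is that young eudicot crop tissue is going through a CTAB buffer and then onto silica. Yield per milligram here depends on lysis temperature, which must be settled before sizing the sample.

Let m be leaf mass, d its DNA content per milligram, r the fraction released, and b the fraction recovered from the column. Then yield is Y = m × d × r × b.

The routine 65°C incubation aims to raise r. However, fine grinding has already broken many cells, and heat may also dissolve polysaccharides that lower b. For equal portions of one powder, m and d cancel:

F = Y(unheated)/Y(heated) = [r(unheated)/r(heated)] × [b(unheated)/b(heated)].

Omitting heat wins whenever improved binding outweighs lost release. The mechanism is a hypothesis, but F of roughly 1.5 is a reasonable expectation for watermelon, so about a third less leaf should suffice.

To extract this way, vortex up to 100 mg of fine frozen powder for 20 seconds with 500 µL Lysis Buffer L and 1 µL RNase A. Hold it near 25°C for 10 minutes, inverting two or three times and avoiding cold surfaces, where CTAB can precipitate. Add 100 µL Binding Buffer I, mix, and ice for 5 minutes. Clear through the filter column at 20,000 × g for 2 minutes, then bind, wash and elute normally.

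Because the evidence is narrow, measure F on about ten split spare powders by fluorometry. The factors multiply, so average logarithms: F = exp(mean(ln(paired yield ratio))). Confirm a high-molecular-weight band and A260/A230 close to 2.0–2.2. Do not assume this gain for Arabidopsis, grasses or SDS kits.

If routine preparations give y ng/mg, the minimum mass is 1000/(F × y) mg. Add a margin for weak samples, staying within 100 mg per column.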